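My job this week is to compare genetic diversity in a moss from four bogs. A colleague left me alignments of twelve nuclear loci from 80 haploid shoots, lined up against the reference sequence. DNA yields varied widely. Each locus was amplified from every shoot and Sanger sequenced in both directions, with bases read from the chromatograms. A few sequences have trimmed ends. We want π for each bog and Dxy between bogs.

Is there any reason some shoots would look artificially like the reference? That happens with short-read consensus genomes of uneven depth, where divergent reads can fail to map and weak evidence tends to resolve as the reference allele. With those data I would select samples by depth and avoid demanding complete columns, which strips out variable sites.

These bases came directly from Sanger traces, though. The reference only helped arrange finished sequences, and every locus amplified in every shoot. DNA yield doesn't translate into a read depth here, so there is no depth threshold to find. The ordinary calculation is appropriate, with all 80 shoots.

I'll confirm that forward and reverse traces agree, inspect the alignment around indels, and trim each locus to its shared span. Losing those ends is fine, because trace quality there reflects distance from the primer.

Then I'll count differences per compared base for every pair, keeping invariant bases in the denominator. Averaging within bogs gives π, and averaging across bogs gives Dxy. I'll show the loci separately too, since twelve is a modest sample of the genome.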